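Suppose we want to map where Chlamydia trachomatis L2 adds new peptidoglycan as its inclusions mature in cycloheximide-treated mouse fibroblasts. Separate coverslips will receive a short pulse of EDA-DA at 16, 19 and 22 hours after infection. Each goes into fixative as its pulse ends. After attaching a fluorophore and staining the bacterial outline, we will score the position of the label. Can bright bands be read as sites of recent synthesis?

Start with what puts fluorescence at a given position. Once background is removed, signal is proportional to the probe bound there at fixation:

Bound label = net label added during the pulse + label added afterward − label removed afterward.

In an experiment that washes living cultures and lets them continue growing, the last two terms are entangled. Replicating C. trachomatis holds on to reusable label. Its ring signal is gone within an hour of inhibiting MreB, which synthesis depends on, and returns when the drug is withdrawn, without fresh probe and despite excess unlabeled D-Ala-D-Ala. The second term cannot then be set to zero, so a constant total does not show that the third is zero. A question about stability would call for inhibited and drug-free chases, with a washout to look for recovery.

Here, each coverslip is fixed as its pulse ends. The three times belong to separate pulses, and no bacterium lives through an interval afterward. Both later terms are zero, leaving:

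Bound label = net label added during the pulse.

The cultures had no probe before that pulse, so all labeled wall was made within it. The usual procedure follows directly.

1. Give every coverslip the same probe concentration for the same short time, and fix immediately.
2. Process an infected coverslip without probe at each age to establish background.
3. Permeabilize, click on the fluorophore, and stain the bacterial outline.
4. Collect image stacks at identical settings, avoiding saturation.
5. Subtract background and record where each band lies relative to the outline and division plane.
6. Compare the distribution of positions among the three ages.

There is no chase for leftover label to distort, so an inhibitor arm is unnecessary. Proceed as planned and read the bands as sites of recent synthesis.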